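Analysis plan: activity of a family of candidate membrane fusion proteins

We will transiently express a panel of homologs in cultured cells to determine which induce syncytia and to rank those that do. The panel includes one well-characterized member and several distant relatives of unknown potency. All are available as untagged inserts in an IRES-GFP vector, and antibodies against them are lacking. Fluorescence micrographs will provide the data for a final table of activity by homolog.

**Primary constructs.** All activity grades will come from untagged ORFs recloned into a common backbone with no second cistron. The existing plasmids cannot support negative calls, because a downstream IRES-GFP may conceal weak activity despite visible fluorescence. Success with the well-characterized member would not exclude this for its relatives. Support for the effect is qualitative, and its cause and generality are unknown, so we will compare formats directly.

**Validity.** Every cell line will receive empty vector and the established fusogen. At least one line will be highly transfectable, such as Cos7, and natural host cells will not be presumed permissive. Negatives will be considered uninformative in any line where the positive control fails. A separate GFP plasmid will track transfection in parallel wells. Co-transfection will be allowed only after confirming that it preserves weak positives.

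**Outcomes.** Cultures will be fixed at 18 and 48 hours and stained for nuclei and F-actin. We will record syncytium frequency and diameter, defined as the mean of two measurements. Sampling will cover at least 30 syncytia from four wells per active construct.

**Statistics.** Within each line and time, constructs will be compared by Kruskal-Wallis testing followed by Dunn's tests.

**Supporting constructs.** After the primary calls, IRES versions will indicate transcript presence, and tagged versions will indicate protein expression and location. Because tags can also impair function, each derivative must be compared with its own unmodified parent at matched times before interpretation. No reporter negative will proceed to tagging until it has been retested alone.

**Reporting.** A clear positive in the reporter format suffices to establish fusion ability. Reproducible disagreement between formats will be recorded as fusogenic with construct-dependent detection. Failure in all formats will be recorded as no detectable fusion under the conditions tested, prompting examination of expression and surface delivery.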